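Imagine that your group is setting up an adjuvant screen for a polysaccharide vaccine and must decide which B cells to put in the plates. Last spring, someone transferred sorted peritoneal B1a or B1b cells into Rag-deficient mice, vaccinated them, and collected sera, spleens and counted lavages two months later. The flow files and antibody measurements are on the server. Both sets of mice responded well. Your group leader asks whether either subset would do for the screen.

The customary analysis compares mean titers, perhaps per recovered B cell, and calls the subsets interchangeable if they match. Its weakness is that it trusts the cage card. Over two months, animals given B1a cells can acquire a substantial B1b population, because CD5 is lost or rare contaminants outgrow the rest. Animals given B1b cells tend to change much less. You could end up building your whole screen around cells that got credit for their neighbors' antibody.

So find out what was living in each mouse. Keep its serum paired with its lavage. Draw a B1 gate that ignores CD5, taking cells that are positive for CD19 and CD43, high for IgM, low for IgD and negative for CD23. Now split by CD5, guided by a staining control and normal wild-type cells. Multiply each subset's fraction of live cells by the live lavage count. Those two numbers matter more than anything else today, so plot them by group first.

Next, confirm reconstitution with total IgM, and plot vaccine-specific IgM against each number in turn. Calculate Spearman correlations, and color the points by group, because two separate clouds can mimic a trend. With enough animals, and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Failing that, stay descriptive.

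What goes in the plates? If titers track B1b cells in both groups, those are your leading candidate. If total B1 cells predict equally well, you may be seeing engraftment, so keep both. Before committing, count splenic antibody-secreting cells and examine unvaccinated recipients, since activated cells migrate and may lose CD5. Questions of ancestry will need congenic or allotype-marked donors.

I should add that the evidence here is narrow, and laboratories have had differing results. Check your own recipients, and if they still match their cage cards, trust the group comparison.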